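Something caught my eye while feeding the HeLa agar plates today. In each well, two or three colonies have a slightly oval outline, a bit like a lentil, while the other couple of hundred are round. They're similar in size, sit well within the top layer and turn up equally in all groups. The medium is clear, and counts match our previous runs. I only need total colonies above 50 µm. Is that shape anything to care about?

No, that's a normal shape in soft agar, and you can carry on as planned. A growing colony has to push the gel aside, and sometimes the gel gives more easily along one plane, so the colony grows as a lens. That looks oval from the side and round from above. Occasionally two cells that started close together give a similar outline.

Yours make up only about 1% of colonies and appear equally in every group, so they won't affect your comparison. Clear medium and the usual counts are reassuring too.

Count each as one colony if it passes 50 µm, using the same rule as in your previous runs. If you haven't needed a rule for ovals before, equivalent diameter calculated from area works well. If you count with software, just check that a circularity filter isn't dropping them and that watershed isn't cutting them in two.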